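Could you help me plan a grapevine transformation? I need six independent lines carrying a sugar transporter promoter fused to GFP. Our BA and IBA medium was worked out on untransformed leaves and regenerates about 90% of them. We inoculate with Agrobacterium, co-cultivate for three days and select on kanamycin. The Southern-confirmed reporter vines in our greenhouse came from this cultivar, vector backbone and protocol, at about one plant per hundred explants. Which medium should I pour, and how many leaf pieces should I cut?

Pour your usual medium. A recipe developed on untransformed leaves can fail after infection and selection, leaving fluorescent callus that never makes shoots. That would call for a new screen of auxin types and doses on inoculated explants. Your greenhouse vines, however, show that this medium already takes transformed cells of this cultivar through to plants, so put your leaves into production.

At 1%, 600 explants would give six plants on average, but you would fall short nearly half the time. Cut about 1,100 for roughly a 95% chance of at least six, assuming the new construct behaves like the old one. Divide them among three or four infection batches so that one bad day cannot ruin the project.

Keep your established infection and washing conditions, and transfer to fresh selective medium every two weeks. Include uninoculated explants on kanamycin to check that selection holds. Record which explant each shoot came from. Because your promoter may be silent in young shoots, do not discard them for lacking fluorescence. Confirm rooted plants by transgene PCR, a negative vir PCR and Southern blotting.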